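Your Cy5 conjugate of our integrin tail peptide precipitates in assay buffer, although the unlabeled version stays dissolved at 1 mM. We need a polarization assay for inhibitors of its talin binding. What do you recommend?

I recommend remaking the tracer with a sulfonated dye, such as sulfo-Cy5 or Alexa Fluor 647, on a short hydrophilic spacer away from the talin-binding residues. Standard Cy5 is hydrophobic and is the likely cause, given how soluble the unlabeled peptide is. Check which form your paperwork lists. If it is already sulfonated, its negative charge may be neutralizing a basic peptide, so adjust the net charge with residues outside the motif.

The existing batch deserves one quick test. Dilute it from DMSO directly to 10 nM in buffer containing 0.01 to 0.05% Tween-20, then read before and after centrifugation. It may be usable if fluorescence stays in solution and polarization is low and steady.

Before reordering, consider affinity too. Many native integrin tails bind talin with Kd values in the hundreds of micromolar, so even a soluble tracer could need impractical amounts of protein. A tighter ligand for the same F3 site, such as a PIP kinase Iγ peptide or an integrin chimera with it, is often the better tracer. Confirm hits against the native tail, since the contacts only partly overlap.

Use talin head or F2F3, because full-length talin is autoinhibited. Titrate it against 10 to 20 nM tracer, screen near the Kd, and check that unlabeled tail competes. If you must use the native sequence and binding is too weak, try a biotinylated version in AlphaScreen, where avidity helps.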